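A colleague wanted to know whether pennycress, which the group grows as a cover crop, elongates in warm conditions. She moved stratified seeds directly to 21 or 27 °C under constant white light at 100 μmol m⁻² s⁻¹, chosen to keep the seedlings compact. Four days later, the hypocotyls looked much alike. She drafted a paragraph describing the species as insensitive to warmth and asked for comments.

Calling pennycress insensitive would blame the species for something the cabinet settings might explain. Even Columbia Arabidopsis barely responds when warmed from germination in constant light this bright, because the blue-light receptor CRY1 holds elongation back.

She should treat brightness, warming schedule and day length as one decision and try three arrangements. The first is four days at about 10 μmol m⁻² s⁻¹, with temperatures assigned immediately. The second keeps her lighting but gives every plate four days at 21 °C before half spend four at 27 °C. The third uses bright 8-hour days for a week from germination. Each can give at least a doubling in Arabidopsis. For each, she should report mean lengths and 100 × (warm − cool)/cool, with at least 30 seedlings per group and three biological replicates.

These settings have limited support even in Arabidopsis and may not suit pennycress, so Columbia and cry1 belong alongside it. Expect cry1 to beat Columbia's percent response under her original conditions but fall short in the first two alternatives.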